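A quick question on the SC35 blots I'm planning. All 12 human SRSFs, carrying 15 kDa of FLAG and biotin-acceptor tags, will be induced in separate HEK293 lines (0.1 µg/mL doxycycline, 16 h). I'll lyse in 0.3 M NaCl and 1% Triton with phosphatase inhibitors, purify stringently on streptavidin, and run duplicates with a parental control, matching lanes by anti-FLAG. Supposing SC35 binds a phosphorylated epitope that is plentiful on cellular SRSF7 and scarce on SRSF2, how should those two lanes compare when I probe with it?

The comparison depends on each tagged protein acquiring its usual phosphates and keeping them as far as the membrane. The tags add mass but leave the RS domain sequence intact, and on a denaturing blot they are unlikely to mask a short phosphoepitope. Induction could outrun the SR kinases, while doxycycline itself should do little at this dose. To erase a large native difference, though, expression would have to selectively deprive SRSF7 of the epitope or create it on SRSF2. Sixteen hours of induction in human cells is much more likely to shift the ratio modestly than to do either.

Extraction could also select a subpopulation, since some speckle-associated protein may remain in the pellet. However, 0.3 M salt with Triton should release a good share of both proteins, and neither reagent removes phosphate. The inhibitors protect the epitope during lysis, streptavidin captures through biotin regardless of phosphorylation, and stringent washes remove associated SR proteins that might otherwise lend signal to the SRSF2 lane. Hot SDS elution is compatible with phosphoserine, and the streptavidin it sheds runs mostly well below your bands. Matching by FLAG then corrects for differences in biotinylation and recovery.

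At the membrane, milk phosphoproteins could compete for the antibody, but that would weaken both lanes without reversing their order. BSA in Tris-buffered saline avoids the issue, and the parental lane will reveal background from the beads or endogenous biotinylated proteins.

At equal FLAG signal, you should see a strong SC35 band in the SRSF7 lane and a faint or undetectable one in the SRSF2 lane, despite the antibody's traditional association with SRSF2. Both tagged proteins should run at roughly 50 kDa, possibly as broad bands, and the parental lane should be essentially blank there.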